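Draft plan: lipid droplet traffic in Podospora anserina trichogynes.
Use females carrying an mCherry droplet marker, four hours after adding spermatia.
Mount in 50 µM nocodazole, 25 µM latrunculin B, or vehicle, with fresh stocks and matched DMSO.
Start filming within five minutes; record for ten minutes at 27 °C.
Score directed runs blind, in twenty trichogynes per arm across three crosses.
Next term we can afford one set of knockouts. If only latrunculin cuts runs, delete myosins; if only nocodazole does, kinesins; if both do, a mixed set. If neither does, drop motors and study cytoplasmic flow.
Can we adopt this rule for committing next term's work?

Each drug has to get from a DMSO stock into the mounting medium, across the trichogyne wall and membrane, and onto its target, all within five to fifteen minutes. Fresh stocks make prior degradation unlikely, and matched DMSO covers solvent effects. Neither tells me how much arrives. Nocodazole at 50 µM could partly precipitate, and either compound could partition into surrounding mycelium or be pumped out. Even after entry, these drugs act largely by preventing assembly, so stable tracks may outlast the recording.

The concentrations are substantial and may well work, but nothing in the plan shows that they do so in this specialized cell. Blind scoring and three crosses would faithfully reproduce a failed treatment. If droplets kept moving on surviving microtubules, the rule would send us away from motors for a whole term. If only one drug worked, it could also turn a mixed mechanism into an apparently single one. Arrested growth in nearby vegetative hyphae would not settle this, since their permeability and cytoskeletal turnover may differ.

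Then I follow the droplet itself. Deprived of one kind of track, it might continue on the other, so two negative single treatments could conceal redundant motors. It might also ride bulk flow, which can itself depend on the cytoskeleton. And a run lost in nocodazole could belong to dynein as easily as to a kinesin. The knockouts can test these candidates, but the branch that abandons motors rests on the weakest evidence.

I would not adopt the rule yet. First, I would image microtubules and actin in trichogynes under the exact mounting conditions, using live reporters or staining at five and fifteen minutes. If either network persists, I would lengthen exposure or change inhibitor, and treat that arm as uninterpretable until the tracks disappear. Second, I would add an arm containing both drugs. With disruption confirmed, selective loss of runs would justify the corresponding motor set, counting dynein among the microtubule candidates, and loss only in combination would justify the mixed set. I would turn to flow only if runs survive the verified loss of both networks.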